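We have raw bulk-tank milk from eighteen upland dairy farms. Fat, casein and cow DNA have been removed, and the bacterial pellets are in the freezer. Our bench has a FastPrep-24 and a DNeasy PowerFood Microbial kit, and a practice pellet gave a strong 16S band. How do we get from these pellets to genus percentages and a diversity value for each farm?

Suppose genus i makes up a fraction aᵢ of the cells and releases DNA with efficiency eᵢ. Ignoring copy number and PCR bias, its read share is

pᵢ = aᵢeᵢ / Σ aⱼeⱼ.

Shares are therefore faithful only when efficiencies match. Band strength reflects at best the denominator, so it cannot establish this.

Even vigorous beating recovers proportionally less Staphylococcus and Streptococcus, and lower Shannon diversity, than digestion followed by beating. Enzymes probably weaken walls that survive the beads. Since beads and column help preserve yield, combine all three.

1. Suspend each pellet in 450 µL Solution MBL with 100 U mutanolysin and lysozyme. The published lysozyme dose is ambiguous, so record your choice and hold it constant. A final 25 µg/mL is reasonable.
2. Shake at 350 rpm and 37 °C for 30 minutes.
3. Add 10 µL proteinase K (12.5 mg/mL) and shake for another 30 minutes at 55 °C. Longer digestion adds little.
4. Heat at 70 °C for 10 minutes, then beat in a PowerBead tube.
5. Finish the column purification, apply 35 µL PCR-grade water, wait one minute and spin for one minute at 13,000 × g.
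6. Amplify with the fewest first-stage cycles that work reliably for your sparsest milk, since extra cycles depress diversity.

More force need not equalize the efficiencies, so calibrate step 4 beforehand. Process a whole-cell mock community of staphylococci, streptococci, Gram-negatives and Corynebacterium at 4 m/s for 10 seconds and, separately, at 6.5 m/s for six 30-second runs, icing for one minute halfway. Adopt whichever lands nearer the known composition.

Findings vary between laboratories, and greater evenness does not prove accuracy. Extract replicates of one milk with and without digestion, then compare genus shares, generalized UniFrac distances and effective Shannon diversity, exp(−Σ p ln p). Omit digestion only if the differences fall within replicate scatter.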